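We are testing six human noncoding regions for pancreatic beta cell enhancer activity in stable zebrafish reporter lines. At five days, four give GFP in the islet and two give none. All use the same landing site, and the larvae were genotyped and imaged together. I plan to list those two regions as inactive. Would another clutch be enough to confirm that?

Another clutch cannot tell you whether those lines still have beta cells, and neither can the shared site or positive lines. Lost or altered cells can make a working enhancer look silent.

Co-stain about ten carriers per dark line for insulin and GFP beside age-matched positive larvae, imaging the whole islet. If insulin-positive cells look normal but lack GFP, report no detectable activity at five days. If insulin is also missing, check that the stain worked and report the line as inconclusive, since the cells may be absent or changed.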